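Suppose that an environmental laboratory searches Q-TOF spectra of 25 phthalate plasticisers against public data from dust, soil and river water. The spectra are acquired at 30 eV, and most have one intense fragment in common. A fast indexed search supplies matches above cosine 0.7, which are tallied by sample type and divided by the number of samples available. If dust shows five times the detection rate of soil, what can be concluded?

Each detection here rests on a comparison of reduced spectra. Reduction can make different things look alike, probably by removing the evidence of their differences, and the risk should be greatest when the features that remain are common ones.

Here the common feature is the intense fragment. A dust spectrum containing it, along with many unrelated peaks, might score well once simplified. Both rates could be too high, and by different amounts, so the fivefold ratio could reflect the backgrounds of the two materials. Lipid searches can overcount roughly tenfold. For plasticisers, overcounting is a suspicion that has to be tested.

As it stands, the result shows only that dust yields more candidates. To count matches, the laboratory should retrieve the original spectrum of every hit and recalculate its cosine with no peaks filtered out, using one-to-one pairing within 0.02 Da. It should keep scores above 0.7 with three or more matched ions, review two-ion cases by hand, and compare the ratio before and after. If the excess in dust persists, and does not simply follow instrument type, it supports a putative difference, with the important identifications still to be confirmed against standards.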